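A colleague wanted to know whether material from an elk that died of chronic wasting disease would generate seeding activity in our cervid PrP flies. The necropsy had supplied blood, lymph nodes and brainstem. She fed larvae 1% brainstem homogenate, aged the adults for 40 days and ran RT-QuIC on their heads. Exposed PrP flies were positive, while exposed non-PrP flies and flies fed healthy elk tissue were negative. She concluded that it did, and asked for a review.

Fly-head RT-QuIC is the usual readout, and its flaw is that it misses infected blood. Blood-fed PrP flies can lose climbing ability and die early with no detectable seeding, so those samples must be judged by phenotype against matched controls. Her larvae ate brainstem, however, and infected brain does produce seeding in these flies. Her readout therefore suits her material. The negative non-PrP flies argue against leftover inoculum, and the healthy-tissue controls argue against spontaneous signal. Her conclusion stands, and she can report it without adding a climbing assay.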